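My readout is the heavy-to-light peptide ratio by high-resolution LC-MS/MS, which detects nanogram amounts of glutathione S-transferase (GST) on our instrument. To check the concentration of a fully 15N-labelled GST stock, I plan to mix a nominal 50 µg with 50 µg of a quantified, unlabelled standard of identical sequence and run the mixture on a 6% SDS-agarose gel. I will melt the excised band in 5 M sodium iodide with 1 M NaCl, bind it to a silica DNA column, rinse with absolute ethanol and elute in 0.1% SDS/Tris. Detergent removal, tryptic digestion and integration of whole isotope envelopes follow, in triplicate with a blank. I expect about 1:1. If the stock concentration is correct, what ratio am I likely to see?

The step that catches my eye is the silica column, because it is designed for DNA and I wouldn't count on it retaining protein efficiently. Some GST may adsorb in that much salt, and absolute ethanol should tend to leave it there, but plenty could flow through. So how much can you afford to lose? You start with 50 µg of each form and detect nanograms. An overall recovery of 1% leaves 500 ng of each, and even 0.1% leaves 50 ng. You could lose nearly everything across the gel, column and detergent removal and still have a measurement.

Would those losses favour one form, though? You mix them before any handling, and they have the same sequence. Nitrogen-15 makes essentially no difference to charge, SDS binding, adsorption or trypsin cleavage. A 6% agarose gel may give a broad band for a 26 kDa protein, but it won't resolve a mass difference of about 1%, so your cut should sample both equally. Incomplete melting or digestion likewise costs signal without shifting the ratio.

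Then there's the chemistry. Iodide that has oxidised could modify some residues, but it would modify both forms alike. Residual SDS or salt could suppress ionisation, but heavy and light peptides essentially co-elute and share that suppression. Stray unlabelled GST would matter if recovery were tiny, and your blank checks for that. Labelling also changes the shape of the isotope envelope, which would bias a single-peak comparison, but you're integrating the whole thing.

The only systematic offset I can see comes from mixing by mass while the instrument compares numbers of molecules. GST has roughly 300 nitrogens, so the heavy form weighs about 300 Da more, and a true 50 µg contains about 1.1% fewer molecules. That is probably smaller than your pipetting and replicate scatter.

If the stock concentration is right, I'd expect a heavy-to-light ratio of about 0.99, effectively 1:1, even with poor recovery. Go ahead with the triplicates as planned.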